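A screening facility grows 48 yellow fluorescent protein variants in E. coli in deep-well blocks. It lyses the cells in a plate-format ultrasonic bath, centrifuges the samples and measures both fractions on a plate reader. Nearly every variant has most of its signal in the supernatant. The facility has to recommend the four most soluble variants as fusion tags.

**Question 1. Do the readings show that nearly all the variants are soluble?**

No. Folded fluorescent protein can keep shining inside an aggregate. Ultrasound from a bath, as from a probe, can carry such material into the supernatant, probably by fragmenting it. Good and poor variants then score alike. Record them as "extractable by sonication, solubility undetermined."

**Question 2. How should the screen be run?**

Replace the ultrasound with mild detergent extraction.

1. Grow replicates with matched temperature, maturation time and freezing history. Include mEGFP, empty vector and, ideally, a known aggregator. Harvest enough cells to weigh.
2. Add 4 µL of B-PER per milligram of wet cells, and vortex gently without making bubbles.
3. Rock for 15 minutes at room temperature. If viscosity interferes, give every sample nuclease.
4. Keep some total lysate. Spin the remainder above 20,000 × g for 10 minutes, using tubes because ordinary plate rotors cannot reach this force.
5. Remove each supernatant and resuspend its pellet in an equal volume of B-PER.
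6. Read supernatant (S) and pellet (P) within the linear range, subtracting empty-vector background. Confirm that S + P roughly equals the total, and rank by S/(S + P).

**Question 3. What must be checked before recommending four?**

Intact cells also leave a glowing pellet, so if mEGFP extracts poorly, add a freeze-thaw cycle for all samples. Count gaps smaller than replicate variation as ties, and use SDS-PAGE to find dark, misfolded protein.

The detergent's advantage comes from practitioners' experience, with mixed results across labs and a bias of unknown size. Test it by lysing several split cultures each way. Suspect aggregation if mEGFP extracts fully in both but a variant needs ultrasound.

Finally, extractable protein need not be monomeric. Examine finalists by size-exclusion chromatography, ideally with light scattering, then with the organized smooth endoplasmic reticulum assay and test fusions in mammalian cells.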